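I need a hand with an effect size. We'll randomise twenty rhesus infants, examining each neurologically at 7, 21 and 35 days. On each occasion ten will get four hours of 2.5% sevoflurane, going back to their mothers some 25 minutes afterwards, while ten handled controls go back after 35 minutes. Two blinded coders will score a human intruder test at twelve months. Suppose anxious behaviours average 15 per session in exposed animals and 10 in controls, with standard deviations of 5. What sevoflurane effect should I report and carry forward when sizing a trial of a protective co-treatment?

The detail that stands out is time away from the mother, which is about 265 minutes for exposed infants and 35 for controls. Early separation can make monkeys more anxious, so could that account for your difference? The exposed infants are unconscious for four of those hours, and the separation they experience awake is around half an hour, much like the controls, with the same examinations. The mothers do wait longer, but to explain a full standard deviation at twelve months, three absences a fortnight apart would have to change their care substantially and lastingly. That is unlikely, since rhesus mothers ordinarily take their infants straight back after a few hours, and the rearing disruptions that produce lasting anxiety are generally much more prolonged or frequent. Your control is appropriate, and I would attribute the difference to sevoflurane anaesthesia without a discount for separation.

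Report an increase of 5 anxious behaviours per session, or 50% above controls. Cohen's d is 1.0, and Hedges' g, corrected for the small sample, is about 0.96. The standard error of the difference is 2.24, giving a 95% confidence interval of about 0.3 to 9.7 behaviours, with t = 2.24 on 18 degrees of freedom and p about 0.04.

For the next trial, carry forward 5 behaviours, with a standard deviation of 5, as your best estimate of the excess that a co-treatment could remove. Comparing sevoflurane plus vehicle with sevoflurane plus co-treatment, at 80% power and two-sided 5% significance, you need about 17 animals per arm to detect complete protection, 29 for three-quarters protection and 64 for half protection. An estimate from ten per group is imprecise, so treat 17 per arm as the minimum, and choose the final number according to the smallest degree of protection you would want to detect.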